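Does a reagent ever do just one job? Chemists use bromotrimethylsilane to strip protecting groups from a phosphonate and an amine together. The ethyl bromide released can then attack the freshly uncovered amine, turning some product into a stubborn impurity. Wherever a molecule offers another place to react, preparation can multiply its forms and deplete the expected one.

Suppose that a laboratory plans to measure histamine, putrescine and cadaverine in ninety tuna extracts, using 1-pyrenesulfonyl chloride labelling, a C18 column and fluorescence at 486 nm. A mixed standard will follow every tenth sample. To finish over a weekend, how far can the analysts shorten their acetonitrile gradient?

That depends on how many products need separating. Here the additional place to react is histamine's imidazole ring, whose shifting hydrogen probably allows alternative products. A gradient trimmed around three expected peaks could miss some histamine and count some as cadaverine. Unlike the chemist's impurity, though, these products belong in the total.

Fully labelled histamine gives the paired-pyrene glow called excimer fluorescence, and can appear as three widely spaced peaks of identical, doubly labelled mass. Linear amines give one each. Before scheduling anything, run histamine alone against a reagent blank over the whole gradient. Sum its confirmed peaks in standards and samples, and shorten the run only while the one just after cadaverine keeps a resolution of at least 1.5.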